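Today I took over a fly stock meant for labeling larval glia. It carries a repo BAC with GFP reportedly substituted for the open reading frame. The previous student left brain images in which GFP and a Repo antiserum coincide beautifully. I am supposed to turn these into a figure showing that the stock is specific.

Such images arise either because both proteins share cells or because GFP retains a Repo fragment that the antiserum binds. The latter guarantees overlap even in the wrong cells. I will check whether staining stays nuclear, as in nontransgenic brains, or follows GFP into the cytoplasm. I will also sequence the junction, compare retained residues with the immunogen, and stain other cells expressing any fusion. If it is recognized, my figure needs independent evidence, such as in situ probes against repo RNA that the transgene transcript lacks.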